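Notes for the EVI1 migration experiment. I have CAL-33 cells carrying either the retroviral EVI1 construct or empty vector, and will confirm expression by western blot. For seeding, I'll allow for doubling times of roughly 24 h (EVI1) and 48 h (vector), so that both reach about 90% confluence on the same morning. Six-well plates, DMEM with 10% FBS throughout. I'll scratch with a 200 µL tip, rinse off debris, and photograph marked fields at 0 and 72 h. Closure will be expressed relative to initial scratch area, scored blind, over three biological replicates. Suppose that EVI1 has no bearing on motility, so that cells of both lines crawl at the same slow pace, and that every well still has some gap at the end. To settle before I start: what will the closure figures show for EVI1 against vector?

A scratch fills both by crawling and by division, which pushes extra cells into the gap. Could division contribute enough to matter? In 10% FBS, 72 h allows about three doublings for EVI1 and one and a half for vector, or roughly 8-fold against 3-fold growth. Crowding will reduce both, but cells near the edge keep dividing, and slow crawling makes their contribution larger. Matching the starting confluence does not remove this difference.

EVI1 will therefore show greater closure despite identical motility, falsely suggesting faster migration. I should block division in both lines with a titrated mitomycin C pretreatment, confirm that counts stay flat, and image at 12–24 h. Closure should then match.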